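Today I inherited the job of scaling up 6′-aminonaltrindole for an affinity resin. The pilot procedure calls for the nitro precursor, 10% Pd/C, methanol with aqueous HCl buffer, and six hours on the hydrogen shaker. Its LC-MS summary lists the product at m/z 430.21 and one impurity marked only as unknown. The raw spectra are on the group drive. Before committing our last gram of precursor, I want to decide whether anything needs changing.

I need to question the acid before blaming over-reduction. Even under hydrogen, HCl can lead to a monochlorinated amine, most likely bearing chlorine on the phenol ring. That is not established for this isomer, so I will inspect the unknown's positive-ion spectrum. A peak at 464.17 (+34 Da), with 466.17 about a third as tall, would indicate chlorine, whereas 432.23 would indicate over-reduction. Cutting the reaction time would leave the chloride there. For the scale-up, I will use acetic acid and the free base, testing a small portion first.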